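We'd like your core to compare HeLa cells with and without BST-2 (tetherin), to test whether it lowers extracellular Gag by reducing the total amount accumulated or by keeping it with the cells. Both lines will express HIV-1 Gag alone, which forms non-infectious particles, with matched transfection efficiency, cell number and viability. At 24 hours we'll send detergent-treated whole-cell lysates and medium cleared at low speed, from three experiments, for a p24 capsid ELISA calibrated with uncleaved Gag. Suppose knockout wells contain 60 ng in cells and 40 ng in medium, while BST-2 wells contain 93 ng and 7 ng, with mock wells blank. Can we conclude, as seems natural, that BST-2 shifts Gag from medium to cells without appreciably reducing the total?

Both sets of wells sum to 100 ng, with 33 ng missing from the BST-2 medium and 33 ng extra in the cells. Transfection, cell number and viability are matched, and the mocks are blank, so the thing to examine is whether those nanograms mean the same in both places.

Capsid antibodies can read cleaved p24 much better than its precursor, which would matter if cells and particles contained different proportions of each. But Gag alone has no viral protease, so both contain uncleaved Gag, and that is also your calibrant.

Could assembly hide epitopes? Immature Gag shells can resist mild detergent, so particles might be undercounted. However, tetherin holds particles that have already budded. The material gained by the cells should therefore be the same kind as that lost from the medium, and with detergent treatment of both fractions, any undercounting should apply to both sides of the transfer. For it to conceal a substantial loss, BST-2 would have to produce a separate rise in readily detected Gag that happened to balance the books. Lysate interference with the assay is no better an explanation, since it would mean the cellular gain was larger than measured.

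Does either fraction get lost in collection? Whole-cell lysates include surface-tethered and internalized particles, while a low-speed spin leaves free particles in the medium. Some retained Gag might be degraded, but you are asking about the amount accumulated at 24 hours, which already includes any such loss. You aren't claiming identical synthesis or turnover rates, or saying where in the cell the Gag sits.

So yes, if the three experiments agree reasonably closely, you can conclude that BST-2 shifts Gag from medium to cells, cutting the released share from 40% to 7%, without appreciably reducing the 24-hour total. Send the samples as planned.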